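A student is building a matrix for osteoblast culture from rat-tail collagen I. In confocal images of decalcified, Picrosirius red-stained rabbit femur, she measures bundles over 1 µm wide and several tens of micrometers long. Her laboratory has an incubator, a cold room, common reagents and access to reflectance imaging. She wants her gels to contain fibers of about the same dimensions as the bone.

**1. Which preparation should she try first, and why?**

She should crowd the collagen with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy (FVO), which produces long, thick bundles at 37 °C. Uncrowded collagen is finest of all, and the customary remedy of gelling at 4 °C enlarges fibers less than crowding does.

**2. How does she make it?**

The final PEG concentration in mg/mL is FVO × M / (2.52 × R³). With FVO = 1, M = 8000 g/mol and hydrodynamic radius R = 2.5 nm, that is about 200. She prepares double this in PBS and adds one volume to one volume of 2.25 mg/mL collagen at pH 7.5. An hour at 37 °C and two PBS washes complete the gel.

**3. Would heavier PEG build even bigger bundles?**

No. At unchanged FVO, 35–300 kDa gives intermediate fibers and 1000 kDa gives short microfibers, possibly because viscous solutions impede assembly. These trends come from a single laboratory, and the calculation is sensitive to radius, so she should bracket the concentration and measure gels and femur with the same ridge-detection settings.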